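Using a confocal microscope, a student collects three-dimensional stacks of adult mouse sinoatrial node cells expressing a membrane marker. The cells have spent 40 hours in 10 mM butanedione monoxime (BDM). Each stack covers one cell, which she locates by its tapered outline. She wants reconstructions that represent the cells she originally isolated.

**What should she change first?** She should replace BDM with 20 µM (S)-nitro-blebbistatin, preserving both length and spindle fraction. Blebbistatin at roughly 6.5 µM preserves length with some spindle loss.

**Why might her stacks mislead?** Cells shorten and round up in BDM, as they do untreated, and her search finds the few still looking fresh.

**How can she check, given that laboratories report mixed outcomes?** She should split isolations between media and survey random wide fields at 0 and 40 hours, comparing midline lengths and the percentage elongated among all cells, including round ones.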